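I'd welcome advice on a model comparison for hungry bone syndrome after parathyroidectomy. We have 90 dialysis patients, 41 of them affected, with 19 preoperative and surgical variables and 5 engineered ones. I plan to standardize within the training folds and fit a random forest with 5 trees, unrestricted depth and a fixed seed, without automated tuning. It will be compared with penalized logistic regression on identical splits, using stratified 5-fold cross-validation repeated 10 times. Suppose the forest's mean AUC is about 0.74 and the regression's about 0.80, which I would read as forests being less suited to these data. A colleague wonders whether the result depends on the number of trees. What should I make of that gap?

Five trees is a very small forest. Fully grown trees usually each predict 0 or 1, so your forest can give only six risk scores, from 0 to 1 in steps of 0.2. Many patients will tie, and each tree, fitted to a bootstrap sample of about 72 patients, is noisy. Both effects lower AUC, while the regression gets a smooth, continuous ranking.

With 500 trees I would not worry about the count, but with five the penalty could plausibly be several hundredths of AUC, enough to explain much or all of your 0.06 gap. Fixing the seed only makes the noise reproducible, and repeating the cross-validation just averages the scores of equally handicapped forests.

Your colleague is right, and the gap does not show that forests suit these data less well. Rerun the same splits with 500 to 1,000 trees and check that the AUC is stable across seeds. Regression may still win with 90 patients, but judge the paired difference remembering that the 50 folds are not independent.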